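A hasty reader blames peroxide loss when petal cells change shape after repeated doses of iodide, a peroxide scavenger. But the treatment also raises the signal for superoxide, another oxidant, for unknown reasons. Either change could be responsible.

Similarly, mice that sleep less after ivermectin silences engineered neurons seem to reveal a sleep circuit. Yet high doses reduce sleep even without the engineered channel. The mechanisms differ, but neither treatment changes only what it was chosen to change.

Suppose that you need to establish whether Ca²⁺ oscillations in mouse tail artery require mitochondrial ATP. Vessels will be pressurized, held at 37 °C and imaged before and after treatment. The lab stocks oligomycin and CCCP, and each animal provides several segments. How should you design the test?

Any design that identifies a cause by inhibiting it risks counting the inhibitor's other effects too. Like iodide, oligomycin can shift a second quantity: it can raise reactive oxygen species (ROS), which suppress oscillations. As with ivermectin, the side effect imitates the expected result, so agreement with CCCP could falsely implicate ATP. Evidence from rat arteries is mixed across laboratories, and ATP may really be limiting in warm vessels, so treat this as a suspicion. With no synthase-free artery to match the channel-free mouse, remove the side effect instead.

1. Run vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM), each with and without the mitochondrial antioxidant MitoTEMPO (10 µM).
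2. Measure total ROS and superoxide.
3. Compare inhibition, calculated as 1 − after/before. Rescue of oligomycin alone indicates that ROS contribute to its effect.
4. If inhibition persists, confirm that ROS were controlled, then measure ATP.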